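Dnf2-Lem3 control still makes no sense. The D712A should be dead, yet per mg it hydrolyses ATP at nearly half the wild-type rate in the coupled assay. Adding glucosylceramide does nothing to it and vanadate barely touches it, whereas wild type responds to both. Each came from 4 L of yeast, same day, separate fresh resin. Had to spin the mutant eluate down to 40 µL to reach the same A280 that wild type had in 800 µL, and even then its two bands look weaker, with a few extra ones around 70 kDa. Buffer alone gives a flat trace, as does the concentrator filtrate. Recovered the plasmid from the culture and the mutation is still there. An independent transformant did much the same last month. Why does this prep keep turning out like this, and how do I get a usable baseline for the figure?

My best bet is that D712A expresses poorly, so you're concentrating a contaminating ATPase, perhaps Hsp70 given the 70 kDa bands. Mutating the phosphorylated aspartate can sharply lower expression of both flippase subunits, though that needs checking for Dnf2. Matching A280 concentrated the background twentyfold, and activity that ignores both glucosylceramide and vanadate is unlikely to be Dnf2.

I'll make the DGET E-to-Q mutant now, which blocks dephosphorylation and is likelier to purify normally with Lem3. Alongside, I'll do the following:

1. Blot equal amounts of mutant and wild-type membranes for both subunits. If both are already scarce, changing the purification won't restore yield.
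2. Run an untagged mock prep, concentrated equally. Similar activity would indicate resin background, while much less would suggest something carried by the mutant.
3. Wash all preps on the resin with 5 mM ATP, 10 mM MgCl2 and 150 mM KCl in detergent buffer, twice for ten minutes, then rinse thoroughly. Losing the bands and activity together would support Hsp70.
4. Run gel filtration if yield allows, checking whether activity follows Dnf2-Lem3 or the contaminants.
5. Quantify Dnf2 against BSA standards, but compare backgrounds per volume of equivalently prepared eluate.

The quickest check on the existing prep is to dilute an aliquot twentyfold and reassay beside wild type. An Hsp70 blot or mass spectrometry could identify those bands.

For the figure, I'll plot vanadate-sensitive activity with and without glucosylceramide, and report the raw rates and mock alongside. The E-to-Q control should show wild-type amounts of both subunits, similar background and no lipid stimulation. Meanwhile, wild type plus vanadate gives me a usable baseline.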